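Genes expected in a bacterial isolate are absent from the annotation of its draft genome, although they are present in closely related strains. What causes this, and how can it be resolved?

Most often the genes are present but split or lost during assembly, especially near repeats or in poorly covered regions. With short unpaired reads, tandem tRNA arrays and the tRNAs in rRNA operons can vanish entirely, even from a draft of nearly full length. Next likeliest is an annotation problem, where genes are missed, named differently or marked as pseudogenes. They may also be truly absent, particularly if carried on plasmids, prophages or genomic islands.

To distinguish these, search all contigs, including any dropped during ordering against a reference, with a relative's genes (tblastn for proteins, blastn for RNAs) and map your raw reads to that relative's genome.

An intact hit calls for reannotation, for example with Bakta and trusted reference proteins. For an apparent frameshift, check whether the reads support it. Partial or missing hits despite good read coverage indicate an assembly gap, so reassemble, keeping short contigs, or add long reads. More of the same reads will not bridge a repeat. No coverage suggests real loss, which PCR from the flanking genes can confirm.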